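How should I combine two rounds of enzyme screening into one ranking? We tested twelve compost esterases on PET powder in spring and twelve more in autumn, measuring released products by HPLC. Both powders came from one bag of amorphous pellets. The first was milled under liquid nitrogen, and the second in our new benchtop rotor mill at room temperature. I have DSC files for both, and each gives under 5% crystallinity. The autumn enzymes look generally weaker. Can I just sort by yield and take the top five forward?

Your autumn powder was milled without cooling, and every autumn enzyme was tested on it. Grinding can convert PET's readily digested mobile amorphous fraction (MAF) into a more resistant rigid amorphous fraction (RAF), probably through frictional heat. Neither is crystalline, so your matching crystallinities cannot show that the substrates were equivalent. The penalty could be as much as about half the yield, enough to scramble a ranking.

Only MAF contributes to the heat-capacity step at the glass transition, so check that step's height before sorting anything.

1. Gather both powders and unground pellets from the bag. Dry them at room temperature and scan triplicate 5–10 mg portions from 0 to 300 °C at 10 °C/min, with heat capacity calibrated. Existing files will serve if they meet these conditions. Use only first heatings, since melting removes the milling history.

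2. Extend the baselines from below and above the transition to its midpoint. Divide their gap in W/g by 0.167 K/s to obtain ΔCp. If relaxation or cold-crystallization peaks intrude, use the reversing signal of a modulated run.

3. Compute MAF = ΔCp/(0.405 J/(g·K)). From the melting and cold-crystallization enthalpies, compute Xc = (ΔHm − |ΔHcc|)/(140 J/g). Then RAF = 1 − Xc − MAF.

4. Compare each powder with the pellets. Allow three percentage points for Xc and five for MAF and RAF, refining these unvalidated limits from your scatter.

5. If both powders pass and share a sieve cut, merge the rounds, confirming with one enzyme run on both. If autumn MAF is down and RAF up beyond uncertainty, retest those enzymes alongside the spring leaders on one pre-frozen, cold-milled batch that passes.

Don't rescue the ranking by dividing yields by MAF, because conversion can exceed that fraction. Evidence for the size of the penalty is also thin, and particle size may contribute. Digesting equal sieve cuts of both powders with one enzyme will show how much it matters for you.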